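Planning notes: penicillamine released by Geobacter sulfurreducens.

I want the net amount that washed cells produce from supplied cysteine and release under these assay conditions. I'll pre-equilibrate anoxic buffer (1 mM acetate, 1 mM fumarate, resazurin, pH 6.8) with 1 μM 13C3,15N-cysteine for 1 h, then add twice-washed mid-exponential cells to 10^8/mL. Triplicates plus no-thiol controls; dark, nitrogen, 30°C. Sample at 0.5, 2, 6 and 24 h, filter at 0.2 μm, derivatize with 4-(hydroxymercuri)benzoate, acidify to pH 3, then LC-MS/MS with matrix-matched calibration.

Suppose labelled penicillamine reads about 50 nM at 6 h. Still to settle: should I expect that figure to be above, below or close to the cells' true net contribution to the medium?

Let's start with what the instrument sees: a mercuribenzoate adduct of a free thiol, with the retention time and fragments of labelled penicillamine. Methionine has the same formula as penicillamine, but it has no free thiol to form that adduct. Any penicillamine that the cells brought with them is unlabelled, and natural isotopes contribute almost nothing four mass units higher. Matrix-matched calibration deals with ion suppression.

Now suppose the cells made none. Could we still get 50 nM from chemistry in the bottle? The no-thiol controls can't tell us, since they lack the precursor. But we would need 5% of the cysteine to acquire two methyl groups on its unactivated beta carbon, in dark, nearly neutral water at 30°C. Acetate, fumarate and resazurin can't do that, and even an excreted methyl donor would attack sulfur or nitrogen. We would see cysteine, perhaps some cystine and fumarate adduct, and essentially no labelled penicillamine.

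Could we be hiding product instead? Disulfides and fumarate adducts would both escape derivatization, and we would need to lose tens of percent to change our reading. Fumarate is a sluggish acceptor at pH 6.8, so at 1 mM we might lose, roughly, a few percent at most over six hours. Resazurin is a possible oxidant, but the cells reduce it, and under nitrogen there is little else to drive disulfide formation. Prompt derivatization protects the thiol after sampling. Anything retained or taken back up by the cells doesn't count as net release anyway.

So we should expect 50 nM to be close to the cells' true net contribution from the supplied cysteine, with any handling loss making it slightly low. That is about 5% of the added label, released as penicillamine by 6 h, and we can run the assay as planned.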